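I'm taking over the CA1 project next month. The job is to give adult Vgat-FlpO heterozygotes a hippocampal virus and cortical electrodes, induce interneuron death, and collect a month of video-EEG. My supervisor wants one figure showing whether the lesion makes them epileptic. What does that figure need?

A quick plot of post-lesion seizures would blame the lesion for any epilepsy already present. If our colony is affected, roughly half my carriers will seize without ablation. So I'll wait two weeks after surgery, record a full week, and only then induce cell death. Carrier littermates will get identical surgery and recording but no lesion. I know of no comparison with other designs, but this one makes earlier seizures visible. If I find any, I'll plot both groups' changes from baseline, and my strongest word will be "worsened."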